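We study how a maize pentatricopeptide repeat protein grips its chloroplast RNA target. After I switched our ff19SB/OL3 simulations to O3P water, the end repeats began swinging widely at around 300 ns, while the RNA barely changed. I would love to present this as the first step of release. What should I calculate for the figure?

First establish whether those repeats are still folded. O3P with your force fields can unravel proteins from their ends, long loops and metal sites while sparing the RNA. Calculate RMSD for the protein alone, check helicity and watch the movies.

Base the figure on fixed-charge reruns, comparing ff19SB/OL3 in OPC against ff14SB/OL3 in SPC/E. Follow binding contacts and any RNA tertiary contacts continuously, since even OPC can shed them over microseconds. Few complexes have been examined, but fraying confined to O3P should not be presented as release.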